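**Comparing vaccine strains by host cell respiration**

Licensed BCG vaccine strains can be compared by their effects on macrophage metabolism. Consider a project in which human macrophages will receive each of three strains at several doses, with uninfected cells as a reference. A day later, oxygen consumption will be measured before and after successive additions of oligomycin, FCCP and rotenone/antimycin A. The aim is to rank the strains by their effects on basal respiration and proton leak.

With heavy, live Mycobacterium tuberculosis infection, FCCP raises human macrophages' final reading, and subtracting it drives both parameters below zero. BCG may cause similar inflation. First run uninfected cells and each strain's highest dose with either FCCP or vehicle.

Where the final rates match and lie below baseline, keep the standard calculation. Where FCCP leaves them higher, add matched wells without FCCP to every condition. Subtract their rotenone/antimycin A rate from baseline for basal respiration and from the oligomycin rate for proton leak, and rank the strains on those values.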